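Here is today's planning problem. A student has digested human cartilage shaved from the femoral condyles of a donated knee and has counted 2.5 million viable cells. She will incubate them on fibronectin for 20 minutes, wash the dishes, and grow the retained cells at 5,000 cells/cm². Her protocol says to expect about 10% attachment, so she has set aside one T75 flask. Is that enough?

The number left after washing reflects how many cells bind fibronectin quickly, and that depends on the tissue they came from. With fresh human nasal septum, about half can bind, so an estimate borrowed from joints falls roughly fivefold short. That large septal fraction also resembles unattached and unsorted cells in growth and standard markers after culture, with no demonstrated matrix advantage over unsorted cells. There you would order more flasks and compare all three populations.

Now look at her source. Femoral condyles are covered in articular cartilage, which is the very tissue the 10% figure describes. She has no reason to replace it with a septal figure.

So we do the ordinary calculation. Multiplying 2.5 million by 0.10 gives 250,000 attached cells, and dividing by 5,000 gives 50 cm². One T75 provides enough area.

Attachment figures are mixed across laboratories, so she should confirm hers by subtracting the cells in the supernatant and washes from her input and checking under the microscope. She can go ahead as planned.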